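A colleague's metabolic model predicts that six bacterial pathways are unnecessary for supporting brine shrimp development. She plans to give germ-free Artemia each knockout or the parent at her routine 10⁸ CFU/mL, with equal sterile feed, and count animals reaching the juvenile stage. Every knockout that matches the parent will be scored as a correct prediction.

This design could flatter the model. At that dose, E. coli fatty acid degradation mutants support Aedes mosquitoes normally, yet from small inocula they yield fewer adults, even when fully colonising. Shrimp assays might miss defects similarly.

She should also compare strains near 10³ CFU/mL or, if the parent fails there, at its lowest dependable dose. She should plate the inocula and count bacteria in water and shrimp to detect poor establishment. I would score a prediction as correct only when the low-dose confidence interval also excludes a substantial loss.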